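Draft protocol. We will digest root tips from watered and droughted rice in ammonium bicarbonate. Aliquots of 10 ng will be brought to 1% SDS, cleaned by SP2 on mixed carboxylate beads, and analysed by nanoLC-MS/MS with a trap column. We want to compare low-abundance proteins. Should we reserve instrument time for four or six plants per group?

Comments. The numbers depend on an earlier choice, which puts a large excess of additive upstream of a delicate detector. Anything incompletely removed can push weak signals below detection. Enzymatic tests for an algal sugar polymer can similarly read blank after desalting, possibly because inhibitory polymers stay behind with it.

Here, lingering SDS would probably hide the scarce proteins in both groups, so that even six plants could suggest no drought response. SP2 handles 5% SDS at 250 ng, but at 10 ng expect 1% to leave only a quarter of your identifications. Mixed-length polyethylene glycol (PEG) can instead turn the clean-up loss into a gain.

1. Omit SDS, and make a 2% stock of equal parts PEG 200, 400, 600, 3000, 4000 and 8000.
2. Add it to 10 ng portions of pooled digest at 0, 0.01 and 0.1% before SP2.
3. Run triplicates beside unprocessed digest.
4. Adopt the lowest concentration with full benefit, and use its variability, together with plant-to-plant variation, to size the booking.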